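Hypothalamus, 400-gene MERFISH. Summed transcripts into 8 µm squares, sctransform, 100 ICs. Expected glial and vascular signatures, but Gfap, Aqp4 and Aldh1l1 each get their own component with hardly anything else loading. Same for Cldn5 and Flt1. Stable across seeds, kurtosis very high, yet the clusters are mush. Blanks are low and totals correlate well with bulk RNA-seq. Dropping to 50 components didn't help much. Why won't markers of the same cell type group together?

Your squares are probably too sparse for those markers to occur together. An 8 µm square samples a fragment of a cell, so related genes barely covary. sctransform can then turn a few counts into huge residuals, and ICA, which seeks heavy tails, gives each spiky gene its own component. That explains the high kurtosis, the seed stability and why 50 components didn't help.

Rebin at about 40 µm and drop nearly empty squares. ICA unmixes overlapping signals, so glial and vascular signatures can emerge from squares holding several cells. Keep 100 ICs and merge redundant ones afterward. The lower size limit probably varies with tissue and panel, so also try 20, 30 and 60 µm, counting genes with absolute loading z-scores of at least 3 within each component. Stay safely above the width where single-gene components multiply.

To check quickly, take one region and calculate correlations for Aqp4 with Aldh1l1, and Cldn5 with Flt1, at 8, 16 and 32 µm. A sharp rise supports sparsity. If they already correlate at 8 µm, suspect the normalization, especially if top-scoring squares hold just one or two copies. Compare log1p of depth-normalized counts with residuals clipped at about 5 to 10. Gfap is a poorer test because it varies regionally and extends into processes.

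If you need finer maps, try Gaussian smoothing with a sigma of 8 to 10 µm, Poisson NMF on raw counts, FICTURE, or segmented cells. Use sctransform only on unsmoothed counts.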